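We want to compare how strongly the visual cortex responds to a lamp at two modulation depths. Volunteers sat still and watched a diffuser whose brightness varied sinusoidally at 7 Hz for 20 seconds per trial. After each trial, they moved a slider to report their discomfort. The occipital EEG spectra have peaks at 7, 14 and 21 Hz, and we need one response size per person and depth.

Begin with an input sin(2πf0t). The visual system is nonlinear, so its output contains terms such as sin²(2πf0t) = [1 − cos(4πf0t)]/2, which oscillates at 2f0. In general, the recording is

x(t) = Σ Aₖ cos(2πkf0t + φₖ) + task activity + noise.

Task activity adds to the peaks if it repeats with the stimulus. That can happen when people continuously rate a cycle near 0.1 Hz. One then scores the fundamental alone, unless the harmonics persist without rating.

Here the light cycles seven times a second, and the slider moves only afterward. The task term has no matching periodicity, so the coefficients Aₖ describe the visual response and ordinary harmonic summation applies.

Since noise has random phase, first average the trials in time. Fourier transform the 140 whole cycles to obtain amplitudes A(f). Since the remaining noise is spread across frequencies, estimate it as B(f), the mean of ten bins on each side, skipping the adjacent ones. The response is then

R = Σ [A(7k) − B(7k)], for k = 1, 2, 3.

Compare R between depths within each person. Keeping only 7 Hz would discard real visual signal.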